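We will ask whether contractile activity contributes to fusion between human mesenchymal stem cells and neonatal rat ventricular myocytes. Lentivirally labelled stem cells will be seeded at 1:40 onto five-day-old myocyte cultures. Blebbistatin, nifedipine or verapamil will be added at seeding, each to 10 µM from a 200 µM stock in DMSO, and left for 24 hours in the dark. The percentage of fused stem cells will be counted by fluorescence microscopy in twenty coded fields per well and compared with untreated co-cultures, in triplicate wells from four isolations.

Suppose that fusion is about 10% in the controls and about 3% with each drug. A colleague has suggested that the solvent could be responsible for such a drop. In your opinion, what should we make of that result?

Blebbistatin inhibits myosin II, while nifedipine and verapamil block L-type calcium channels, so they stop beating by two different routes. Agreement between them is persuasive only if they share nothing else. Here they share the solvent, and reaching 10 µM from a 200 µM stock is a twentyfold dilution, which leaves 5% DMSO in every treated well and none in the controls.

That is fifty times the customary 0.1%. Over 24 hours, 5% DMSO can be expected to disturb membranes and the cytoskeleton, impair stem cell attachment, depress beating and kill some cells. These effects could readily lower fusion from 10% to 3%, and an identical drop with all three drugs fits a shared solvent effect. Coded fields and four isolations cannot remove this bias.

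Your colleague's objection is therefore sound. Contraction may contribute to fusion, but this result cannot show it. Repeat the experiment with 10 mM stocks, giving 0.1% DMSO, and compare against a matched vehicle control, confirming that the cells remain viable and that only the drugs stop beating.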